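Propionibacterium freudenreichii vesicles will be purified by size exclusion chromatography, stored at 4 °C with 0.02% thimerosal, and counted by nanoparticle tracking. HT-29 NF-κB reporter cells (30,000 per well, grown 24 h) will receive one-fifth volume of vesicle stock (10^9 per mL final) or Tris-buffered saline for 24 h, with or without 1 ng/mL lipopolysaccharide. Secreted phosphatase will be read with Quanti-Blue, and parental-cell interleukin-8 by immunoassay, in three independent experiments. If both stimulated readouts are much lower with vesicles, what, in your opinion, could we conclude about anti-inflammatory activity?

I'll follow the vesicle stock into the well. Size exclusion removes small molecules from the culture medium, but thimerosal is added afterwards, and nothing takes it out again. Particle tracking doesn't see it. At one-fifth of the volume, 0.02% becomes about 0.004%, or 40 µg/mL. With a molecular weight near 405, that is roughly 100 µM of an organomercurial. The control, as described, gets only Tris-buffered saline, so vesicles and preservative always arrive together.

Where does the thimerosal go next? It releases ethylmercury, which enters cells and binds thiols. Would that be enough to matter? Cultured mammalian cells are typically damaged by roughly low to tens of micromolar over a day. Serum proteins will bind some, but I wouldn't expect that to rescue cells from 100 µM for 24 hours. The vesicles themselves, from a food-grade bacterium at this dose, seem much less likely to be toxic.

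Then I follow the signals out. Both the phosphatase and interleukin-8 must be transcribed, translated and secreted by living cells. Poisoned cells will make little of either, and even survivors may have their thiol-sensitive NF-κB signalling inhibited. Agreement between the reporter and parental lines doesn't reassure me, because both received the same mercury. The wells without lipopolysaccharide might show a lowered baseline, but that signal may already be too small to reveal much.

I would conclude nothing about anti-inflammatory activity from this result. The likeliest cause is thimerosal toxicity, which would lower both readouts even if the vesicles were inert. I'd repeat with preservative-free vesicles, sterile-filtered and used fresh or stored frozen, and measure viability in the same wells. I'd also include buffer with 0.004% final thimerosal to test the artefact directly. Only suppression by preservative-free vesicles in healthy cells would support an anti-inflammatory effect.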